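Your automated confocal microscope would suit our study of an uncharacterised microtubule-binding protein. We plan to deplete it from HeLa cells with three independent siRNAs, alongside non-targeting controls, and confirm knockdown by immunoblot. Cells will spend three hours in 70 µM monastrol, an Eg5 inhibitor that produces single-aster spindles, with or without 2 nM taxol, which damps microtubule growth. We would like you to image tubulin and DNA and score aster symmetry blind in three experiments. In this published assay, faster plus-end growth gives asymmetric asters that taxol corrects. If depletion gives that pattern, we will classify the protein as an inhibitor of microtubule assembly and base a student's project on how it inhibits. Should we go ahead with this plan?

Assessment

Each siRNA will silence some unintended transcripts, but three independent ones are unlikely to share the same off-target effect, so agreement among them and confirmed knockdown would satisfy us. Monastrol arrests cells in mitosis as well as collapsing their spindles, and a long arrest can distort them. Three hours is short, though, and the controls receive the same exposure, so that does not trouble us either.

Taxol needs more thought. Even at low nanomolar doses it accumulates in cells and suppresses shortening and switching between growth and shrinkage, as well as damping growth. An aster could become lopsided because its microtubules persist longer, or interact differently with the cortex or chromosomes, and taxol might correct those defects too. So although faster growth produces correctable asymmetry, we cannot safely read the relationship backwards. Fixed images of tubulin and DNA contain no measurement of speed.

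Then there is the depletion itself, which may change how tubulin is shared out. Growth speed rises with the concentration of free tubulin, and the cell has a limited supply. If this protein normally nucleates or stabilises microtubules, removing it would leave less polymer and more free tubulin, so the remaining ends could grow faster. We would then see asymmetric asters, corrected by taxol, with all three siRNAs, after removing a protein that promotes assembly. Some labs find this pattern on depleting such proteins, while others do not. For an uncharacterised microtubule binder that is a credible possibility, and it would send the student looking for an activity opposite to the real one.

We should run the imaging as a screen, but hold back the classification and the student's project. We cannot say that a misleading positive is the likeliest outcome, but we are confident this assay could not recognise one. If the pattern appears, we should first track EB3 comets in live mitotic cells to establish that growth really is faster, and then test whether the purified protein slows growth at a fixed tubulin concentration. Those results would justify studying how it inhibits.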